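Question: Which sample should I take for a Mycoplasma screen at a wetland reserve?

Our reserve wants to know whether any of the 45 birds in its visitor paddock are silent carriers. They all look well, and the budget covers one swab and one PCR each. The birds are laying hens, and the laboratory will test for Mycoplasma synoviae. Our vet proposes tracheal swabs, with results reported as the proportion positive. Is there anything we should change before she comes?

Best answer: Swab the trachea, just as your vet proposes. A PCR can detect only what the swab collects, so the sample should come from where the target lives in that host.

Airway sampling does mislead when the job is finding carriers among healthy wild geese. Their mycoplasmas are associated with the cloaca and reproductive tract, as in farmed geese, so throat samples miss most carriers and a cloacal swab is the better choice. Your birds, however, are chickens being tested for M. synoviae, which colonises their upper airways. Switching to the vent would probably lose you most of your positives.

Have the vet take each sample with a fine sterile synthetic swab, gently contacting the tracheal lining. Put it in its own labelled tube with the laboratory's recommended medium, keep it cool, and send it promptly. The laboratory should run its usual positive, negative and inhibition controls. Then divide positive hens by hens tested and label the figure as tracheal detection of M. synoviae. A positive alone does not show that a hen is ill.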